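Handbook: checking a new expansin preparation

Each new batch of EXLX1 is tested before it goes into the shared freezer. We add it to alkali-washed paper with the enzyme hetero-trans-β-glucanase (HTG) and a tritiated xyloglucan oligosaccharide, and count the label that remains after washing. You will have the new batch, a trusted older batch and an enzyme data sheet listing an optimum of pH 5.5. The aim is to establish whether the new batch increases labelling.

Most people would follow the data sheet, but at pH 5.5 active expansin can appear dead.

1. Put bovine serum albumin (0.33 mg/ml) in all tubes. It masks nonspecific protein effects while leaving true stimulation intact.
2. Run trusted expansin and buffer controls at pH 4.5, 5.5, 6 and 6.8, because the pattern rests on sparse evidence.
3. Calculate expansin counts divided by control counts, each minus its inactive-HTG blank. Stimulation should peak at 4.5 and be moderate at 6–6.8.
4. Test new batches where this ratio is reproducibly highest and counts clearly exceed background, since contrast reveals activity.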